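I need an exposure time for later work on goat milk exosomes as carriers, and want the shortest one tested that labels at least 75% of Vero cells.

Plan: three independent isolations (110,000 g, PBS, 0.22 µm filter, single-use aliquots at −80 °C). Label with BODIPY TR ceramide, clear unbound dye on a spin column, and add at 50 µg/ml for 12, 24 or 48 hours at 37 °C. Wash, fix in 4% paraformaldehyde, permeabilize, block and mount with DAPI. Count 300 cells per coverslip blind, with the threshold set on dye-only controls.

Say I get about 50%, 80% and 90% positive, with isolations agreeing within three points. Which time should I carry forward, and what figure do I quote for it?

The rule is the shortest tested exposure that reaches 75% positive cells. At about 50%, 12 hours falls well short. Both 24 and 48 hours pass, so the decision rests on whether 80% is safely above the cutoff.

With 300 cells counted at 80% positive, the sampling standard error is roughly 2.3 percentage points per coverslip, or about 1.3 points over three. The isolations agree within three points, which is consistent with counting noise and puts all three above 75%. Blind counting and a threshold set on dye-only controls support the signal coming from the exosome preparation.

Could the vesicles clump or break apart during a long incubation at 37 °C, so that cells meet something different from what was added? Some might, but this would alter the choice only if the later work exposed cells to material that behaved differently. With the same preparation, storage, dose and medium, any such change will happen there too, and it is already included in the measured percentage. The endpoint is simply the fraction of cells labelled, which does not require every vesicle to stay single and intact. Half the cells are also positive by 12 hours, and deterioration during the second day could not affect a coverslip fixed at 24 hours. It gives no reason to change the plan.

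Going to 48 hours would double the exposure for ten more percentage points that the criterion does not require. The true crossing of 75% probably lies between 12 and 24 hours, but no intermediate time was tested.

Carry forward 24 hours, and quote about 80% of Vero cells positive for the exosome label at 50 µg/ml and 37 °C, from three independent isolations agreeing within three percentage points, with 300 cells scored per coverslip.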